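Dear student,

Two melon sprouts from one seed lot can open their seed leaves a week apart and, for unknown reasons, respond differently to salt. A compound may climb in the early sprouts and hardly move in the late ones. Grind both harvests together and the rise looks slight. Any response belonging to one portion of a sample fades when the rest is mixed in. Keep that in mind for your project.

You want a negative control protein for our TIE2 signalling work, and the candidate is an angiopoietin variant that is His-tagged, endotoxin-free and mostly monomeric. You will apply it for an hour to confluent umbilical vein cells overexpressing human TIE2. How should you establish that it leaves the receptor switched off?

Your receptors also fall into groups. Poorly oligomerized angiopoietins can activate small patches of TIE2 where cells touch. Those patches are your early sprouts, and lysis would grind them up with everything else. This is probably why a weak agonist can give a flat blot, and you could end up adopting a negative control that signals.

You can't pick junctions as you would seedlings, so separate them under the microscope. Titrate from a few hundred ng/mL alongside vehicle and angiopoietin-1, then stain for total TIE2 and phospho-Tyr992. Trace contacts with the phospho channel hidden, subtract background, and calculate phosphorylated over total receptor within each. Accept the variant only if that ratio matches vehicle across at least three experiments in which angiopoietin-1 raises it.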